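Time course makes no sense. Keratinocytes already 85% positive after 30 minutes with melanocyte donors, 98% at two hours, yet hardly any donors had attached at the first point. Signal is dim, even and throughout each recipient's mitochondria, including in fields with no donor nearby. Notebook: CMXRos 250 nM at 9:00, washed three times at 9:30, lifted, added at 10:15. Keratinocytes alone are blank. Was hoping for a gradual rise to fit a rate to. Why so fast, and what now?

This is almost certainly CMXRos leaking from the donors and staining the keratinocytes' own mitochondria. Real transfer should begin as a few discrete puncta, mostly near donors. Dim, uniform labeling in donor-free fields, before attachment, points to soluble dye. Three quick washes leave unbound dye inside the cells. Donors need about a day in dye-free medium to lose it, and yours had only 45 minutes. Don't fit a rate to these data.

To confirm, stain donors as before, incubate them in fresh medium for 30 minutes, then spin and filter that medium at 0.1 µm. Put it on keratinocytes for 30 minutes. The same pattern without any donors settles it.

For the rate, I'd switch to melanocytes expressing mitochondrially targeted GFP or mCherry, delivered by lentivirus if they are primary cells. To use dye meanwhile, change these things:

- Stain the day before. Rinse with PBS, wash five times with medium, and chase the attached donors in dye-free complete medium at least overnight, preferably 24 hours. Discard that medium and wash the pellet twice after lifting. CMXRos in melanocytes may need a different interval, so find one that leaves donors bright and leakage controls blank, then keep it constant.
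- Reduce CMXRos to 25 to 50 nM for 15 to 20 minutes, so there is less excess to escape.
- Let the stained donors attach in the assay dish during that chase if you can reverse the plating order, then wash and add keratinocytes. Either way, time from cell contact so attachment doesn't distort the curve.
- Run conditioned medium or transwell controls at every time point. Keratinocytes alone cannot reveal leakage, and even chased donors can release some dye.

Mark the keratinocytes with CellTrace Violet and sample at about 0, 2, 4, 8, 16 and 24 hours. Score recipients containing discrete donor puncta, using confocal stacks to confirm they are inside. Keratinocytes also engulf melanocyte material during pigment transfer, so a lysosomal marker helps identify mitochondria that are just being digested.

Expect far fewer positives than you have now. If the leakage controls stay near blank, fit the early, roughly linear part of the curve. If they still turn positive, wait for the genetic label before attempting kinetics.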